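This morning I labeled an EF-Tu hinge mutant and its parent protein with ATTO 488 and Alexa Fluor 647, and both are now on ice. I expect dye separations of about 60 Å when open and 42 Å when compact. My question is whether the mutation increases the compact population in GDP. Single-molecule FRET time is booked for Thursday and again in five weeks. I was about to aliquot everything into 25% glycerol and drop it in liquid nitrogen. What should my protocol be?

Leave Thursday's portions on ice, protected from light, and freeze only a reserve. Even with your glycerol and liquid nitrogen, this labeled protein can emerge from thawing with a substantial population at efficiency 0.9–1. An affected mutant tube would give you exactly the result you are looking for.

First, locate your real states. Using E = 1/[1 + (R/R₀)⁶] with R₀ = 53 Å, your distances give about 0.32 and 0.80. The compact peak is close enough to absorb the artifact in a fit.

Second, take an earlier slot if one opens. Shelf life on ice has not been established, so sooner is better.

Third, before each measurement, hold 0.5–1 µM protein with 10 mM nucleotide at 37 °C for two hours. Then dilute it to 50–100 pM in buffer containing 1 mM nucleotide and 0.1 mg/mL BSA. Skipping the incubation raises the apparent compact fraction in GDP, possibly through contaminating GTP.

Fourth, collect repeated histograms of each never-frozen protein with GDP and with a nonhydrolyzable GTP analog. For doubly labeled molecules in GDP, note the fraction above 0.9 and how much it varies. Verify that the analog drives the population toward compact.

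Fifth, label new batches just before the later booking, ideally from a second purification. Your conclusion should hold across at least three measurements from two purifications.

Finally, open every session with the GDP control, and run it on any reserve tube you thaw. Compare mutant with fresh mutant and parent with fresh parent. A rise above 0.9 beyond the fresh variation means you should relabel. You cannot rescue the sample with an efficiency cutoff, which would also remove real compact molecules.

This warning rests on practical experience, and the artifact's size and frequency are uncertain. Check tubes individually, and do not assume that freezing with nucleotide protects them.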